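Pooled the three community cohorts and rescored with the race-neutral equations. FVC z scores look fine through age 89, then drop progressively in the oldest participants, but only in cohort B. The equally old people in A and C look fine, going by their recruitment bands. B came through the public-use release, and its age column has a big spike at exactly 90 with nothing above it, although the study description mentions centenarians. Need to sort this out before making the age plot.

Cohort B's ages are almost certainly top-coded, with everyone aged 90 or over recorded as 90 for privacy. A 98-year-old is then compared with the larger FVC predicted for a 90-year-old, so the z score is too low, and increasingly so with true age.

1. Confirm it in B's codebook, looking for "90+" or a top-coding flag. Also check which variable showed the progressive drop, since B's age column cannot order people beyond 90. If it was a recruitment band or visit year, it may help you bound their ages.

2. Check what ages went into the equations for A and C. Band midpoints introduce their own error. If you have exact ages, cap them at 90 and rescore. Reproducing B's drop would show that top-coding is enough to explain it.

3. Ask B's custodians for exact ages under a data use agreement, or ask them to calculate the z scores for you, which may be easier to approve.

4. Check how your software treats ages above 95, where GLI Global ends. It may return missing values, cap the age or extrapolate. Even with exact ages, centenarians have no supported z score, so flag everyone above 95 in all three cohorts.

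5. Make the plot now using ages through 89 for all cohorts. Show those aged 90 and over in a separate panel, with counts and measured FVC or FVC divided by height squared, split by sex and cohort. Note in the caption that B's ages are top-coded and that the age mix in this group may differ between cohorts.

If exact ages are unavailable and you need these people in a model, impute age within the known limits and treat that as a sensitivity analysis. Assigning everyone one older age would just move the error around. Only if the drop survives rescoring with true ages would I investigate B's height measurements, test quality or inclusion of care home residents.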